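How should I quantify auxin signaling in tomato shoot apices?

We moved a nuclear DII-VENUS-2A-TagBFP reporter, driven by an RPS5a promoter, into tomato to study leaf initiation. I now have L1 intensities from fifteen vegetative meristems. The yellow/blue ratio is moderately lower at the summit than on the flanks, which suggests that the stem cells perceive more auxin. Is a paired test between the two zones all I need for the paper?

Best answer: A paired test can establish the dip, but it cannot attribute it to auxin. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP reads lower at the center with no degron at all. Making two proteins in equal amounts does not guarantee a fixed fluorescence ratio. The cause is unknown, and whether tomato behaves likewise is something you need to measure.

Make a degron-free tomato line with the same promoter, fluorophores, linker and nuclear targeting. Confirm that it is expressed in the meristem, then image it alongside your sensor with identical settings.

For every plant, divide the summit's L1 VENUS/TagBFP ratio by that of the flanks. Then calculate Q = sensor mean/control mean, and resample plants from both lines to get a bootstrap interval. Only a Q convincingly below one supports extra signaling at the summit. If both lines dip equally, the reporter alone could explain your pattern.

Also check that applied auxin lowers the ratio in the sensor and leaves the control unchanged. Until you have that line, describe the dip and leave its meaning open.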